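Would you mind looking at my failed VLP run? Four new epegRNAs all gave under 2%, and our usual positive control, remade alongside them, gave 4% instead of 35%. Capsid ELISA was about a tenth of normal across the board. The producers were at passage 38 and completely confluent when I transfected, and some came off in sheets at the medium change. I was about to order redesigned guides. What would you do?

Hold off on the redesign. Your positive control fell roughly in step with capsid yield, so this was a production failure and the new guides haven't had a fair test. Overgrown, late-passage producers are the likeliest cause, since they transfect poorly and detach easily. A bad transfection reagent or shared packaging plasmid prep comes next.

1. Thaw an early vial, ideally below passage 15, test for mycoplasma and allow two or three passages to recover.
2. Transfect at 70 to 80% confluence. Use poly-D-lysine-coated plates and add warm medium gently down the wall.
3. Make only the positive control first, with a separate GFP transfection well. Expect around 80% green cells by 24 to 48 hours.
4. Run the ELISA on both crude and concentrated supernatant, and test editing beside an old, good aliquot if you have one.
5. Once the control is back near 35%, remake all four guides alongside it and compare three matched capsid doses.

If GFP is poor in fresh cells, replace the transfection reagent. If GFP is good but crude capsid stays low, sequence and reprep the packaging plasmids. If capsid disappears only after concentration, check the filter and pellet recovery.

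While the cells recover, you can test the four guides by plasmid transfection with your editor in any healthy HEK293T culture. Redesign those that fail there.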